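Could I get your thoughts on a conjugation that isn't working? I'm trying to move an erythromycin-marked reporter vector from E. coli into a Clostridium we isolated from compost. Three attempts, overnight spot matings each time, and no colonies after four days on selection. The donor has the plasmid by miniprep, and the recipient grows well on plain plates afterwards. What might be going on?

My best bet is that the recipient is restricting the plasmid or can't replicate it, both common in wild clostridia. First, though, confirm that the vector has an oriT and your donor supplies transfer functions, as CA434 or S17-1 does. A miniprep shows neither, and DH5α alone won't work.

- Restriction is the leading suspect if the donor is right. Sequence the isolate, ideally with methylation calls, and compare its systems against REBASE. You can then remove the recognition sites or express the matching methyltransferase in the donor. A dcm-negative donor helps with some type IV systems. Heating the recipient at 45 to 50°C for five minutes before mating is a cheap, though strain-dependent, thing to try.
- The replicon may not suit this species. Compare several, such as pBP1, pCB102, pCD6 and pIM13 from the pMTL80000 series.
- Selection may be too harsh. Measure the erythromycin MIC and use a few times that, often 2.5 to 10 µg/ml. Check that the recipient also grows on your counterselection agent alone, since D-cycloserine inhibits some clostridia. A DAP auxotroph donor avoids that problem.
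- Transfer may simply be rare. Gently wash 1 ml of mid-log donor free of antibiotic, resuspend it in 200 µl of actively growing recipient, and spot on prereduced nonselective agar for 8 to 24 hours. Plate the entire harvest and wait a week.

For the next attempt, I'd run the replicon panel with empty vectors, with and without heat treatment, alongside your reporter. Also mate your donor with a distinguishable E. coli or a Clostridium known to accept the vector. Failure there implicates the donor or plasmid. If only certain backbones work, move the reporter into one, and if your own backbone works only when empty, the insert is toxic or carries restriction sites.

If only the control works, tackle methylation next, with catP and thiamphenicol as a fallback marker.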